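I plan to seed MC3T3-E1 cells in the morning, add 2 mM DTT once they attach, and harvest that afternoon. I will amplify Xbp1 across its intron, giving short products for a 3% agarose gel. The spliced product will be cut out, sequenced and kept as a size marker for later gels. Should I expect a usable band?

The common worry is separating products only 26 bases apart, but short amplicons resolve on that gel.

You are sampling soon after handling, when cells may be reacting to the preparation itself. Cutting corners into chick retina, similarly, can suppress its light responses, probably through slight injury.

That misleads only if you attribute the response to something else. Replating makes MC3T3-E1 cells splice Xbp1, peaking around six hours, so measuring DTT's own effect would require seeding a day earlier. You just want the molecule, and it is identical whichever stimulus produces it.

Expect a clear spliced band, 26 base pairs shorter than the unspliced product. Some of it may well come from replating, which does your marker no harm. Keep the same-day schedule and excise the lower band.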